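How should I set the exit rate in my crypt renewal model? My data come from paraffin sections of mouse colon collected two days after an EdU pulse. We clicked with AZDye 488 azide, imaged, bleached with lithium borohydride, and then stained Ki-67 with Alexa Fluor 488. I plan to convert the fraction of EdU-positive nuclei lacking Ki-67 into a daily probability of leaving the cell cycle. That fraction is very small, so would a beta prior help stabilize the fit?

No prior can rescue that input. Borohydride bleaches Alexa Fluor 488 on antibodies, but EdU clicked with AZDye 488 stays bright through repeated treatments. Your Ki-67 image therefore includes EdU, driving the apparent exit rate toward zero whatever the cells did.

Before fitting, stain an adjacent section with Ki-67 in a spectrally separate channel. Alternatively, image Ki-67 first, bleach, confirm the signal is gone, and then click, which still works after borohydride. Divide the new count of EdU-positive, Ki-67-negative nuclei by all EdU-positive nuclei, and give your model that fraction.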